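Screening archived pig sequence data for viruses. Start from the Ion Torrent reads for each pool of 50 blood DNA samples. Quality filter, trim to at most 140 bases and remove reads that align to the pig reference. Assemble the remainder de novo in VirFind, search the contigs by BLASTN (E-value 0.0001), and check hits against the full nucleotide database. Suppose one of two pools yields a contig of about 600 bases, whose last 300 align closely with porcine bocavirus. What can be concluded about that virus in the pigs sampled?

The half of the contig that doesn't match raises the possibility that the assembler, or ligation during library preparation, joined unrelated sequences. That could make the full 600 bases artificial, but it would have to invent the viral half to overturn the detection. With reads trimmed to 140 bases, a 300-base match needs at least three overlapping reads carrying bocavirus-like sequence. A bad join cannot create those, and a close match of that length, upheld against the full database, is far beyond chance. The other half could simply be divergent or poorly represented viral sequence.

I would also consider what the materials could have added. Silica extraction columns can carry parvovirus-like DNA, but those contaminants are distinct from porcine bocavirus, and your database check should separate them. Heparin is usually made from pig intestine, so it is a conceivable source if it was the anticoagulant. However, blood for DNA work is normally collected into EDTA, and nothing here points to heparin. Viral DNA would also have to survive its manufacture in sufficient quantity to show up against a huge excess of host DNA. A shared reagent might be expected to affect both pools, although that is weak evidence at low read counts. Since porcine bocaviruses are common in pigs and occur in blood, the animals are much the likelier source.

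You can reasonably conclude that porcine bocavirus DNA, or that of a very close relative, was present in that pool, most likely from at least one of its 50 pigs. Report the aligned 300 bases with their identity and read support, leaving the remainder unassigned. The result doesn't establish prevalence, active replication or disease, and the other pool cannot be called virus-free, because low levels are easily missed. If the individual DNA samples survive, PCR within the matching region would confirm the finding and identify the positive animals.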